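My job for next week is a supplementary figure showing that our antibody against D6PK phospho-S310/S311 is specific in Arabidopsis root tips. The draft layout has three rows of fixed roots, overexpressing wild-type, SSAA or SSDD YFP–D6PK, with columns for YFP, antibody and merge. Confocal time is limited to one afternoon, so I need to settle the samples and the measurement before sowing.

As drafted, this figure would look backwards. The wild-type row would have no antibody signal at the plasma membrane, while the SSDD row would have it. Both are normal for this antibody, and neither justifies abandoning it.

What the layout lacks is brefeldin A, after which internalized wild type stains. I will build the figure around three rows: mock-treated wild type, wild type given 10 µM brefeldin A for 30 minutes, and d6pk d6pkl1 d6pkl2 given the same dose and time. Beside them I will plot antibody–YFP correlation for the two wild-type conditions, expecting moderate with mock and strong with drug. The knockout should acquire no cytosolic staining.

SSDD moves to a panel captioned as recognition of the mimic. A blot of wild-type, phosphatase-treated, SSAA and SSDD proteins will address phosphate dependence.

I must word the legend carefully. The drug may trap a short-lived phosphorylated pool, but the phosphate could also be added during treatment. I will write that the antibody detects internalized D6PK after treatment, and sow the knockout today.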